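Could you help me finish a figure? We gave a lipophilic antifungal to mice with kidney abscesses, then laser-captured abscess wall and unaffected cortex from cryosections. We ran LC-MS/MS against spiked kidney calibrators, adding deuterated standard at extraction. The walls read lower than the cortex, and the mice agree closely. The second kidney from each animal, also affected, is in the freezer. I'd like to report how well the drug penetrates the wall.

Microdissected samples can lose a different share of their drug in each tissue, sometimes enough to reverse a ranking. Your calibrators and deuterated standard never underwent sectioning or dissection, and they cannot reveal drug that stays bound. Close agreement among mice establishes only precision.

Use those frozen kidneys before drawing the figure.

1. Dissect cortex and solid, cellular lesions by hand, trimming normal kidney off the lesions. Homogenize and assay them conventionally.
2. For each mouse and tissue, divide the microdissected concentration by the homogenate concentration. The geometric mean of those ratios, with its confidence interval, is that tissue's relative recovery, f.
3. Multiply your wall-to-cortex ratio by f(cortex) / f(wall), carrying forward the uncertainty in both factors.
4. Plot both sample types before and after scaling to look for leftover disagreement, and identify scaled values in the legend.

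Whole lesions only approximate dissected walls, so mention that limit. If the factors match, your original ratio stands. Until you have them, you can say that the drug reaches both regions, but their order is unresolved.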